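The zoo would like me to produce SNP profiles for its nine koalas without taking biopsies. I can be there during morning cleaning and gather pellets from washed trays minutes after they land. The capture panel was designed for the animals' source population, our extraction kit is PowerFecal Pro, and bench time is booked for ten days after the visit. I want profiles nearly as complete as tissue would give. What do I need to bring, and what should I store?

Bags alone would be tempting, but if I freeze the pellets and shave them later, about two thirds of my loci will come back blank. Washing them fresh cuts that to about a sixth, near enough to tissue.

So I need 5 mL tubes, each with 800 µL of CD1 lysis buffer, and access to a −20°C freezer at the zoo. Each pellet gets 10 inversions in its tube and then comes out. I will freeze the wash on the spot, and that liquid is what I will extract.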